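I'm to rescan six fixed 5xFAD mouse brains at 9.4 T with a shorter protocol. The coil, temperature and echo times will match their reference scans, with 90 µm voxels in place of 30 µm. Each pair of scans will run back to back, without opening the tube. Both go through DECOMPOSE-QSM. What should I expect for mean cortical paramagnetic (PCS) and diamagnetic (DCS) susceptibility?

Changes during storage would be the usual worry, but back-to-back scans leave little time for those.

What does change is the sampling scale, ahead of a fit that splits one signal into opposing parts. When sources are smaller than the sampling element, they get diluted and their surroundings are poorly recorded. The fit then has different evidence to divide, and needn't divide it in the same proportions.

My small sources are plaques, mainly diamagnetic and mostly under 70 µm across. Dilution and poorly sampled fields probably explain why they lose out at 90 µm. I might have guessed that both components would shrink by cancellation, but in this tissue they move apart: mean |DCS| falls while mean PCS rises. The same brain will seem to have lost amyloid and gained iron between scans.

So I expect a paramagnetic tilt, whose size I must measure. I'll denoise the 30 µm complex data, keep echoes at about 3–15 ms, and crop k-space to 45, 60 and 90 µm at a fixed field of view. Each version gets its own unwrapping, background removal, per-echo inversion and decomposition, with kernels fixed in physical units. I'll plot both components against voxel size, and compare brains only at matched resolution.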